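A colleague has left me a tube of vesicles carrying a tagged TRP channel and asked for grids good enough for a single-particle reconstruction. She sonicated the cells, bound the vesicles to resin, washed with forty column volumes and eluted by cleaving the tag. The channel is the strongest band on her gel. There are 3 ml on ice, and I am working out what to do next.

Even that much washing can leave small material that probably dulls the images, and concentrating alone would retain much of it. I will reduce the sample to 0.5 ml, run it over a Superose 6 sizing column, then concentrate and promptly freeze the void peak. Running in the void is exactly what I want, because the vesicles come out together ahead of smaller contaminants. Contrast and distribution may improve greatly. Since this is not widely tested, I will check against her original eluate at equal vesicle density in similar ice.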